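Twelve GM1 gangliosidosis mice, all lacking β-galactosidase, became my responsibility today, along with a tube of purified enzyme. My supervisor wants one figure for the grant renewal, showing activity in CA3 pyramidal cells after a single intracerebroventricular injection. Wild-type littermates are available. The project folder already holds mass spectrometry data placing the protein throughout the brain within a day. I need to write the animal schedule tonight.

What does that mass spectrometry actually tell me? Ground-up tissue counts enzyme beside a vessel just as it counts enzyme inside a neuron. It cannot set my harvest time. Through the first day, X-gal mostly marks perivascular sites, with hippocampal neurons following at around 48 hours.

So six mice go at 48 hours, three go at 96, and three remain untreated for background. None goes on day one, because the figure does not concern route or onset. The 96-hour group is my hedge: the two-day estimate rests on little evidence, and neither peak nor duration is known. With a half-life near nine days in fibroblasts, 2^(−4/9) suggests that about 73% of internalized activity would survive four days, if neurons behave similarly.

The littermates will show me the proper neuronal pattern, and vessels get their own score. Should CA3 be pale beside blue vessels, I wait for the second group before altering anything. I will also freeze tissue to blot for the mature lysosomal form, about 20 kDa below the precursor.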